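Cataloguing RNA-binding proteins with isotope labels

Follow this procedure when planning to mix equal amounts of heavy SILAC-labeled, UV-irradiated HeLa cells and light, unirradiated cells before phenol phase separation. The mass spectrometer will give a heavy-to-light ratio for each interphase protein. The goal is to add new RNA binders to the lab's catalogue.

High heavy-to-light ratios arise both from crosslinked binders and from protein that increases with UV without detectable RNA. Pooling doesn't eliminate doubtful hits.

1. Purify by lithium chloride precipitation, DNA depletion and reprecipitation to lower free protein. Invert slowly, as fast mixing sacrifices RNA.
2. Prepare unpooled irradiated and control material likewise, since blots cannot distinguish isotopes.
3. Blot equal RNase-digested and undigested aliquots beside input. Digestion returns RNA-linked protein to its normal mass.
4. Catalogue proteins showing a clear gain there only after UV. Mark the remainder unproven and assay them independently in cells.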